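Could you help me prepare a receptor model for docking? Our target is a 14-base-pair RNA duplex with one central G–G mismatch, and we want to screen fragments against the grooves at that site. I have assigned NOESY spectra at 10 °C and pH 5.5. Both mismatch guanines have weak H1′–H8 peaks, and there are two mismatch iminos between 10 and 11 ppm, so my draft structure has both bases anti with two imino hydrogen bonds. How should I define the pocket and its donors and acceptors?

Settle the pairing first, because it determines which atoms your fragments can reach. Your spectra also fit a Hoogsteen pair swapping between syn–anti and anti–syn. Swapping can broaden away the strong syn NOE, and an unbonded imino can stay visible in cold, acidic buffer.

1. Drop the two anti restraints and any distances taken from broadened peaks.
2. Rebuild the pair with the anti guanine's imino bonded to the syn guanine's O6, and its amino bonded to N7. Leave the syn imino exposed.
3. Order the duplex with N1-methylguanosine at one mismatch position to hold that residue syn. Look for its C8 roughly 4 ppm downfield of helical anti values, with an H1′–H8 NOE approaching cytosine H5–H6.
4. Check that the syn imino vanishes while the others barely move. Widespread changes make the analogue a doubtful guide to your target. Trapping has been tested in only a few short, acidic duplexes, so this check matters.
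5. If the model holds, refine and dock against each orientation separately, treating the syn guanine's Watson–Crick edge as available to ligands.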